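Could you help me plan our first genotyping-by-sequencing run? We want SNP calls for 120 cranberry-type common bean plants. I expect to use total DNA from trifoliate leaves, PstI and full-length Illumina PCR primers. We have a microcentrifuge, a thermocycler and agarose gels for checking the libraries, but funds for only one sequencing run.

Be ready to deplete organelle DNA, amplify by two-step PCR and select by size. Your extracts will contain mitochondrial DNA, which in bean PstI libraries can give an overwhelming band near 90 bp. Handling it as dimer leaves that DNA in the tube. Make a few libraries first, and if the band shows up with bean template but not in your blanks, use this procedure.

1. Add 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol to ground leaf and resuspend. Centrifuge at 200 g for 10 minutes, remove the liquid and extract the pellet.
2. Confirm that your primers can anneal at 72°C. Program 95°C for 2 minutes, 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes.
3. Recheck for the band, pool, and excise 200 to 500 bp from 2.5% agarose.

The first two steps suppress the product together, although which matters more is unresolved. The gel cut adds protection, so with one run to spend, include all three.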